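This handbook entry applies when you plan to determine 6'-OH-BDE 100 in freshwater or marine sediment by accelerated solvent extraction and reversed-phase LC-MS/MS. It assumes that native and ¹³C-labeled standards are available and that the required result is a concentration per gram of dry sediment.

1. Add label before extraction so it accompanies the analyte throughout.
2. Locate the parent and a slightly earlier peak in every labeled trace. Native and label each give both, according to bench experience from one workflow.
3. Total both areas within each channel, because the parent alone leaves signal uncounted.
4. Divide the native total by the labeled total, processing standards likewise so calibration matches.
5. Measure relative recovery with spiked sediment, since it runs near half even after summing, and enter it beside the concentrations.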